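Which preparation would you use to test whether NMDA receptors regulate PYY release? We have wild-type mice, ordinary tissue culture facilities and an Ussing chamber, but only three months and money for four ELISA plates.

I'd use primary colonic crypt cultures. The distal colon is rich in PYY, and each mouse supplies its own controls across several conditions, which makes the most of four plates.

1. Spend the first month establishing cultures. Digest with collagenase XI (about 0.35 mg/ml), plate on 2% Matrigel and test at 18 to 24 hours.
2. Use one ELISA plate, validated for mouse PYY, to check dilutions, buffer compatibility and the response to forskolin plus IBMX (10 µM each).
3. Compare vehicle, 100 µM NMDA, NMDA plus 50 µM D-AP5, and the positive control for two hours in HEPES saline with 0.1% BSA. Include 10 µM glycine throughout.
4. Magnesium blocks the channel, but crypts can detach rapidly without it, probably because integrins need it. Wash in 1.2 mM, and stimulate in less only if your pilot shows unchanged attachment and control secretion (try 0.6, 0.3 and 0.1 mM). Otherwise, keep normal magnesium and mildly depolarise with KCl, including in controls. Some block remains either way, so a negative won't exclude the receptor.
5. Measure spun supernatant and lysate to calculate percentage release, checking attachment first because lost crypts inflate it. Duplicate cultures assayed singly use 16 ELISA wells per mouse, so six mice fit on two plates, leaving one for repeats.

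The Ussing chamber is better if you suspect enteric neurons mediate the effect, and is the next step if cultures are negative. Released PYY is heavily diluted there, so measure the short-circuit current sensitive to the Y1 antagonist BIBO3304. That is indirect, but costs no ELISA wells.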